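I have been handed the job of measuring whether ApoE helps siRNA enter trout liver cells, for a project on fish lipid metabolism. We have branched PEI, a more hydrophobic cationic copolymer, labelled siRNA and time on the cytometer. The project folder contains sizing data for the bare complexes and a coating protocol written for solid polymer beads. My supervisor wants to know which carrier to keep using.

The bead protocol starts with polysorbate 80, and I need to drop that step. My carriers are electrostatic assemblies, and the precoat can leave their uptake no better than naked siRNA. I would miss this in routine checks, since diameter and charge can look fine while extra ApoE sticks. They might disintegrate in medium, but that explanation is unproven.

I will let each polymer complex with siRNA for 30 minutes in 10 mM HEPES, pH 7.2, then give it an hour at room temperature with ApoE alone. I will titrate around 12.5 µg/mL. Each well of a 24-well plate gets 50 pmol siRNA for 24 hours without serum, with bare complexes and naked siRNA as equal-volume controls. Trypan blue quenching matters especially for the copolymer, which could look successful just by clinging to cells.

I anticipate a marginal lift for PEI and a clearer one for the copolymer. That expectation comes from one mammalian cell line, so uptake and knockdown in our trout cells will decide which carrier stays.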